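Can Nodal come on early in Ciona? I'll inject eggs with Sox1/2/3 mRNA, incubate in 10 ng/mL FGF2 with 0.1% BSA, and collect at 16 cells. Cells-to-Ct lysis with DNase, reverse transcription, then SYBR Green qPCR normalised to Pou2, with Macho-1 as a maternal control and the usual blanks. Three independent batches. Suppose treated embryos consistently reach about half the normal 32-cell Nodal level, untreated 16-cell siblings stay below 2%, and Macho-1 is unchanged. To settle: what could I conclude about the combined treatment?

Let's put the numbers on the board. We have about 50% of the normal 32-cell level against less than 2%, so at least a 25-fold difference, or roughly five PCR cycles. What else could give us that?

We might be amplifying genomic DNA, since these are crude lysates and DNase digestion can be incomplete. But untreated siblings have the same number of nuclei and go through the same lysis, so their signal caps that background at 2%. We would need about 25 times more surviving DNA specifically in treated samples, in all three batches. That is implausible, and any template carried over with the injected mRNA would encode Sox1/2/3, not Nodal. A no-RT reaction on treated lysate would confirm this directly.

Could the denominator have moved instead? Pou2 would have to fall about 25-fold to create this result. Macho-1 normalised to Pou2 would then shoot up, unless both maternal transcripts collapsed together, which we would see in the raw Ct values. With Macho-1 steady, we can set that aside.

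So we can conclude that Sox1/2/3 mRNA plus FGF2 is sufficient to switch Nodal on by the 16-cell stage, one cleavage early, to about half its normal 32-cell transcript level. The embryo is therefore already capable of transcribing Nodal at that stage. We haven't shown that both treatments are needed, that they act directly, or which blastomeres respond. Single treatments would settle the first point, and in situ hybridisation the last.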